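A hasty reader of coarse electrode recordings concludes that brain waves travel faster under one anesthetic than another. Yet intricate waves look faster on a coarse grid, probably because delays in different directions partly cancel. The apparently faster waves may simply be more intricate.

Psychologists meet something similar when they count choices of the poorer option as exploration. After the rewards are swapped, the poorer option is the old favorite, so people who stick to habits look adventurous. Each measure absorbs a trait that its name omits.

**Worked case**

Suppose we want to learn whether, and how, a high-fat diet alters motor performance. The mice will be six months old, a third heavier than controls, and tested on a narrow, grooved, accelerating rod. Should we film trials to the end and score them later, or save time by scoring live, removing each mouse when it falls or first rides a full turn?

Staying aloft draws on more than one ability, so a shortage of either can pass for a shortage of the other. Here clinging pads the score, as intricacy and habit did. Heavier mice may cling less, fall earlier and be labeled uncoordinated. Removing them at the first turn, though, would hide a real effect of diet.

Choose filming. From each trial, take the time of the first passive rotation, the time of the fall and the number of rotations. Shorter walking before any rotation or fall is consistent with poor coordination. Similar walking followed by fewer rotations and earlier falls points to reduced holding on.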